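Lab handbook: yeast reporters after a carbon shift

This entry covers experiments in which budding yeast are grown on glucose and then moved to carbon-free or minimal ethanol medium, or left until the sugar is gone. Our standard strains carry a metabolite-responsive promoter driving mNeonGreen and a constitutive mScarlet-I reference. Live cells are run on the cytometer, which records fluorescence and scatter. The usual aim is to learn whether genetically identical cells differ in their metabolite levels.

Loss of glucose leaves some yeast cells strongly acidic and others nearer normal, and in the acidic cells mNeonGreen fades while mScarlet-I remains bright. Their ratio can thus form two peaks with no difference in promoter activity. Commonly quoted pKa values hide this mismatch, but those reported for yeast are about 5.4 and 4.0, respectively.

1. **Make mScarlet-I the responsive reporter.** The signal then largely withstands acidification. Retest the sensor with a known stimulus, because replacing its fluorophore can change its behavior.
2. **Keep only single, unbudded cells.** Doublets and buds complicate the relationship between scatter and cell size.
3. **Divide red fluorescence height by forward-scatter height (FSC-H) for each cell.** Size accounts for part of the variation in general expression. A green denominator would inflate values in acidic cells, and a control median cannot correct an error confined to a subset.
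4. **Shift constitutive controls of both colors too.** Check that red rises with FSC-H and that red/FSC-H forms one peak, which supports using size. If the green control divides into two populations, the same pattern in a green sensor does not demonstrate a metabolite difference.
5. **Record pHluorin2 alongside red.** Divide its violet-excited green emission by its blue-excited green emission to identify acidic cells, which read low. Keep mNeonGreen in separate strains because the spectra overlap.
6. **Sample near four and eight hours.** Fit a two-component Gaussian mixture to the pH signal and compare red/FSC-H between components. Only differences remaining here are candidates for a metabolite explanation, and growth differences may contribute to them.

Expect roughly a threefold green/red distortion at pH 5. This estimate rests on published pKa values, so use step 4 to judge your own conditions. Two-color normalization remains suitable at uniform, near-neutral pH. FRET sensors cannot simply be recolored and may stay confounded.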